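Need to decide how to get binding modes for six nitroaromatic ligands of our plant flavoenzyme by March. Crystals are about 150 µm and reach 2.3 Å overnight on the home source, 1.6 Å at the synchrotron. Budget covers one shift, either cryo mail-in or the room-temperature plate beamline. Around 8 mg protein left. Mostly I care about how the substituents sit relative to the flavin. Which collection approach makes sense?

I'd collect all six at home first, at 100 K. Nitro groups and flavins are readily damaged or reduced by X-rays, and 2.3 Å will usually place substituents relative to the flavin. Try soaks at 2 to 10 mM for 10 to 60 minutes, without reductants and with ligand in the cryoprotectant.

Then spend the shift on cryo mail-in, with three crystals per ligand, to settle ambiguous poses. Collect an attenuated first sweep, aiming for a few hundred kGy or less, followed by a stronger pass. Compare them for fading nitro density and flavin bending, since even low doses can reduce flavin.

Choose room temperature only if cryoprotectant occupies the site or freezing spoils the soaked crystals, as damage is much faster. Reserve 3 mg of protein for co-crystallization.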